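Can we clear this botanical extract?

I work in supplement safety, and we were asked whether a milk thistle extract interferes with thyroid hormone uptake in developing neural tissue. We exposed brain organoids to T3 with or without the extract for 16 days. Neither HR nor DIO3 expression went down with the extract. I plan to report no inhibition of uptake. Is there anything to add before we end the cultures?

Sixteen days of co-exposure is the detail that matters. On that timescale, silychristin, an MCT8 inhibitor found in milk thistle, can lift T3-responsive transcripts above T3 alone. So can the deiodinase inhibitor iopanoic acid. Your qPCR therefore cannot clear the extract.

Test whether it slows the disappearance of hormone. Run vehicle, 20 nM T3, and T3 with extract, 100 µM silychristin or 30 µM iopanoic acid, starting inhibitors a day early. Incubate matching media without organoids. After chronic exposure, sample at a fixed time 48–72 hours after a full change and compute 1 − (T3 with tissue / T3 without tissue). Expect roughly four fifths to disappear with T3 alone, and about half that with silychristin. Check size and apoptosis, because a toxic extract also lowers consumption.

If depletion drops, quantify 3,3′-T2 and 3′-T1. A control-like T2 / (T2 + T1) favours a transport effect, whereas a value approaching one favours deiodinase inhibition. These patterns rest on one compound per mechanism at high doses, so confirm that your references reproduce them.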